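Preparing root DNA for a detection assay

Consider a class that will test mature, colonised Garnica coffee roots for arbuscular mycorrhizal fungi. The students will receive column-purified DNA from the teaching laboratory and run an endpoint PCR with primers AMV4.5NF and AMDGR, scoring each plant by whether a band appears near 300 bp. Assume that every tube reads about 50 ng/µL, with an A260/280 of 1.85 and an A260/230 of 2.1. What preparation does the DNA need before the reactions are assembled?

Take these extracts straight to PCR. Dilute each to 20 ng/µL, use 2 µL per 25 µL reaction, and include the usual positive and no-template controls.

Extra testing belongs to extracts that read poorly. From mature, colonised Garnica roots, Zymo Quick-DNA Fecal/Soil preparations give the mycorrhizal band even with A260/280 near 1.1 and A260/230 near 0.3, so such tubes deserve a dilution series, with and without added target DNA, before disposal. The class's readings of 1.85 and 2.1 are those of clean DNA. Assemble the reactions and score the gel normally.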